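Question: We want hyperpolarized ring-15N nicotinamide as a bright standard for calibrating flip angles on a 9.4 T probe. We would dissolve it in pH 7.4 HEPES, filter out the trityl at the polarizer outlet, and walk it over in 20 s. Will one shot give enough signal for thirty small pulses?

Best answer: Most people would worry about relaxation by the radical, but your filter removes it.

Look instead at the stretch between instruments, where nobody is watching the signal. Decay can be much faster there than in the detector, and because it is exponential, a few seconds can consume almost everything.

During your walk, neutral nicotinamide may have a low-field T1 of only two or three seconds, possibly because of proton exchange at the ring nitrogen. You could lack signal for even one pulse, and conclude that a good probe is faulty.

A calibration standard needn't be physiological, so deliver it at pH 12–13, where it can survive without a protective additive or transfer magnet. Don't settle for pH 8 because the pKa is 3.35, as the lifetime goes on lengthening far above that. Dissolve in 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, adjusted to pH 13. Use ordinary water, because D2O fails to save a neutral sample and can worsen an alkaline one. Not every lab finds the same, so check the delivered pH and signal with a pulse you already trust before calibrating anything.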